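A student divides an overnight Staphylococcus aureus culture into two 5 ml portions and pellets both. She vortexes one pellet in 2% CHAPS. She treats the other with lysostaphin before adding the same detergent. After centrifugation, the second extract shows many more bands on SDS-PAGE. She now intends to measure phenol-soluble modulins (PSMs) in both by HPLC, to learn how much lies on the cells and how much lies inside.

Question 1: Which extract should give more PSM, and why?

Answer: Expect more from the intact cells. Lysis releases extra protein but lowers PSM recovery. These amphipathic peptides may adsorb to liberated proteins or lipids and leave with the debris, although that explanation has not been tested. She should use the undigested sample both to measure surface PSM and to set the detector range.

Question 2: Can she calculate intracellular PSM by subtracting the first result from the second?

Answer: She cannot. Subtraction assumes that the cleared lysate retains the whole surface pool plus the cell contents. Because peptide goes missing, the difference could be negative, and even a positive value would not establish the intracellular amount.

Question 3: How can she assess the loss in her own strain?

Answer: The evidence is too limited to supply a correction factor. She should process equal intact and lysed portions, each with and without a known peptide spike added before centrifugation. Recovery equals (spiked result − unspiked result) / amount added. Extracting the debris again with 6 M guanidine hydrochloride may locate the missing material.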